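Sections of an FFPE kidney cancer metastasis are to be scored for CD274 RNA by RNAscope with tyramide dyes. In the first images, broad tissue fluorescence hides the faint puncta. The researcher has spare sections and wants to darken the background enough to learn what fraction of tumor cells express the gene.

Each spot forms in stages: RNA binds probes, AMP1–3 build a tree, and HRP deposits dye. Alkaline peroxide photobleaching before the first stage impairs staining, probably by damaging RNA. After the last, it threatens the dye. Completed trees survive adequately, so the bleach belongs between AMP3 and the first HRP reagent.

At that point, rinse in PBS and illuminate for 30 minutes on a white lightbox in fresh 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS. Wash thoroughly, then develop. Evidence is limited, so verify PPIB counts against an unbleached neighboring section.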